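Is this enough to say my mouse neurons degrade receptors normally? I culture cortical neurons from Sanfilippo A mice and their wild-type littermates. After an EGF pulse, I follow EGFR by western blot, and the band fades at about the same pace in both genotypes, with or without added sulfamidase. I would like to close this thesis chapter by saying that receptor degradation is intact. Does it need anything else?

Most people would add EGFR replicates, but those only strengthen a claim about EGFR. Storage disease neurons can clear EGFR while failing to clear another receptor, hiding both a defect and its correction by enzyme.

Add the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts. Stimulate differentiated wild-type, mutant and enzyme-treated mutant neurons with recombinant canine adenovirus type 2 fiber knob. Compare CAR/actin as a percentage of baseline once wild-type cells show clear loss. If only CAR persists, report a cargo-selective defect. The evidence comes from a different storage disorder and is thin, so your mice may differ.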